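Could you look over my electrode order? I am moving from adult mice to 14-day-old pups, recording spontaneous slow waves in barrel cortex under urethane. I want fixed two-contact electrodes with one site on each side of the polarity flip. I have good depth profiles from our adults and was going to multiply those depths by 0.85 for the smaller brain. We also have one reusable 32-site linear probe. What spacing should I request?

Hold the order until you have profiled some pups, because shrinking the depths may move your contacts the wrong way. In rat hindlimb S1 under urethane, adult delta reverses near 400 µm and peaks in layer V. At days 14–16 it reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. The layers are already about adult thickness, but their middle-layer synaptic currents are immature. Both of your contacts could therefore land on the positive side.

Those figures rest on limited rat evidence, so mouse barrel cortex needs its own measurements.

1. Span the cortex with your linear probe in several 14-day-old pups, using a neck reference.
2. Align depths to the pia and calculate mean squared voltage at 0.5–3 Hz for every site.
3. Find the trough, which may be broad, and verify that simultaneous waves have opposite signs above and below it.
4. Take the median depth and note the spread.

Order contacts that sit well outside that spread, probably in layers II and VI, and confirm them with marked tracks.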